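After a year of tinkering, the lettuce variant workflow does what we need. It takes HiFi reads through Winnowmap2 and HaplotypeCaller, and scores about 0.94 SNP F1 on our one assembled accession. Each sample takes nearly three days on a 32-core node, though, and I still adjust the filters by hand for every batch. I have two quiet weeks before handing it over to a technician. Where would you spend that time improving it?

I'd spend it replacing HaplotypeCaller with DeepVariant, testing minimap2, then packaging the result. HaplotypeCaller was designed for short reads and is probably behind both the runtime and the hand filtering. DeepVariant's PacBio model should take hours rather than days, and usually needs little filtering beyond PASS and a fixed genotype quality cutoff.

Use the first two or three days to check the step timings in your logs and run DeepVariant on the existing benchmark BAM, with the PACBIO model and 32 shards. Clair3 with its HiFi model is a good alternative if speed or installation is a problem. Both are trained on human data, so let your lettuce benchmark decide. Also try pbmm2 or minimap2 with the map-hifi preset, since Winnowmap2 can lower F1 in plants that diverge from their reference, possibly by confidently placing reads from sequence the reference lacks. The gap in lettuce is uncertain, so compare with the same caller, keeping Winnowmap2 only if it is measurably more accurate.

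Give the rest of that week to the benchmark, because 0.94 is low for HiFi SNPs in an inbred crop and some of the shortfall may lie in mismapping or the truth set. Compare calls using hap.py or vcfeval, restricted to regions where the assembly aligns one to one with the reference, and inspect a few dozen errors in IGV. Clustered false SNPs suggest mismapping, even inside those regions at mapping quality 60. To check, simulate reads from your assembly, then see whether precision recovers when you keep only those with over half their bases originating in one-to-one regions. Then choose one filter set, starting around GQ 20 and a depth ceiling of twice the sample median, so it adapts to each batch. Tune on a few chromosomes, test on the rest, and repeat at the lowest coverage you normally accept. If neither caller wins, keep HaplotypeCaller, run it in parallel over intervals, and freeze its filters the same way.

In week two, put everything behind one command and a sample sheet, using Snakemake or Nextflow with pinned containers and a fixed reference. Save gVCFs for joint genotyping with GLnexus, and report depth, mapping rate and heterozygosity with clear limits for when to ask for help. Queue older samples for recalling, and realignment if the aligner changes, so that the switch doesn't create a batch effect.

Keep the last two days for the technician to run a batch from your instructions alone, and fix wherever they get stuck.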